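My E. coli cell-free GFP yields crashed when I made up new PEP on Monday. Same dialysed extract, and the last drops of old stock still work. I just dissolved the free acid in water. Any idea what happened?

Your new PEP is almost certainly acidifying the reaction. The free acid dissolved in water gives a strongly acidic solution, and at the usual 30 mM or so it overwhelms the roughly 50 mM HEPES in a typical mix. That stops expression, and low pH also dims GFP. Since the old stock works, your extract and other reagents are fine.

Spot a little of Monday's stock on pH paper to confirm. I'd expect pH 2 or below, against about 7 for the old one. I would then remake it, because PEP hydrolyses faster in acid:

1. For 1 mL of 0.5 M stock, put 84 mg of free acid in about 0.4 mL of cold nuclease-free water, checking the formula weight on your bottle.
2. Add 5 M KOH gradually on ice, mixing well. Expect to need around 2.5 to 3 equivalents, or 250 to 300 µL.
3. Slow down above pH 6 and stop at 7.0 to 7.3, since it is easy to overshoot beyond that.
4. Make up to 1 mL, freeze in small aliquots and store at −80 °C.

If powder is short and Monday's stock has stayed frozen, neutralising it will probably rescue it. Just allow for the dilution.

Save those last old drops for one comparison: old PEP, Monday's PEP and the neutralised stock, all at the same final concentration from one master mix.

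If recovery is only partial, check the salts next. Neutralised PEP at 30 mM brings about 80 to 90 mM potassium, which may differ from your old preparation, so adjust the potassium glutamate to match. Then titrate magnesium in 2 mM steps around your usual value, because PEP and any phosphate released from it bind magnesium. If it remains poor at the right pH and salts, suspect degraded powder and buy the monopotassium salt, which also needs neutralising but takes less KOH.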